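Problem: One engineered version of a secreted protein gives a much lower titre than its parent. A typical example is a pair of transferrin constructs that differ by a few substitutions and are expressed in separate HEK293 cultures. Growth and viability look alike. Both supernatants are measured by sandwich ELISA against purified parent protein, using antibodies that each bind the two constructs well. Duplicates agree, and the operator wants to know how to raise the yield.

Check first: The assay may give less signal per nanogram of the engineered protein. Errors of about fourfold are possible even with matching antibody affinities, because those measurements never test detection of a molecule that is already captured. Capture may alter a distant epitope, although that explanation is unproven. Good duplicates and linear dilutions cannot reveal a constant bias.

Action: Leave the culture conditions alone until each construct has its own standard.

1. Purify a little of both from the same host and process, and determine their concentrations by A280.
2. Dilute both in blank conditioned medium on one plate. Fit four-parameter logistic curves and check parallelism.
3. Calculate r = concentration read from the parent curve / known concentration.
4. Read each construct from its own curve unless r is within your tolerance of one. Divide old titres by r only if it is constant across dilutions.
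5. Confirm recovery of about five spike levels over several days.

If you cannot purify standards, compare the supernatants by stained-gel densitometry. Troubleshoot expression only if the shortfall remains.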